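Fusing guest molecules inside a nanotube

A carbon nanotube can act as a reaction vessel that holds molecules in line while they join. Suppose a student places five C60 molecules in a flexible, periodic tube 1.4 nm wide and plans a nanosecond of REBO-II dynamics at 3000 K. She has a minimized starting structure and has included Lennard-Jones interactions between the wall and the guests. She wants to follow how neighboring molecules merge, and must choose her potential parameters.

The standard parameters are the right choice. Changes become necessary when hydrocarbons must fuse into a ribbon within nanoseconds, because bound hydrogen blocks fusion. In that case, the C–H bond is weakened to about 3.8 eV, which frees some carbon while leaving enough hydrogen to cap the edges and prevent curling.

C60 contains no hydrogen, so altering the C–H term would change nothing. The student should heat the system as planned, count the bonds between neighboring cages over time, and minimize the product. A curved, tubular shape is the expected outcome of fullerene fusion.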